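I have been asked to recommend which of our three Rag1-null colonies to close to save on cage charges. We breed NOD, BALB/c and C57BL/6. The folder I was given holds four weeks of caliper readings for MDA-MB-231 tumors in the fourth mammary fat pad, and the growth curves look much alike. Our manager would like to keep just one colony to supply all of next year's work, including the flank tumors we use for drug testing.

A quick answer would call the strains interchangeable and might close our best colony for flank work. These readings speak only to the fat pad, at this dose and time. This line can grow similarly there across backgrounds yet much better in NOD under the skin. Testing only flanks would leave a gap too, since loss of host integrin α11 can slow the same line detectably only in the fat pad. The evidence is narrow, with sex and surgery muddying the strain comparison, so I need our own test at both sites.

First, I will pilot both to settle timing and estimate variance for group sizes. Then I will randomize age-matched females within each strain to flank or fourth fat pad, making six concurrent groups. Each mouse gets 2.5 million cells from one preparation in 100 µL of PBS. I will leave out Matrigel unless engraftment requires it, because it might hide stromal differences.

We will measure for four weeks, taking volume as length × width²/2. I will compare sites near day 21, since ulceration and necrosis develop beyond roughly 500 mm³.

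My model will fit log volume against strain, site, time and their interactions, with mouse as a random effect. Any histology images get nested within tumors. I need a direct test of the strain-by-site interaction, plus strain ratios with confidence intervals at each site. NOD against C57BL/6 in the flank will be my check that we can detect a host effect at all.

For now, I will tell the manager to postpone the closures. NOD is the best starting choice for robust flank growth, but any statement I make about equal growth will name the site, dose and time it covers.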